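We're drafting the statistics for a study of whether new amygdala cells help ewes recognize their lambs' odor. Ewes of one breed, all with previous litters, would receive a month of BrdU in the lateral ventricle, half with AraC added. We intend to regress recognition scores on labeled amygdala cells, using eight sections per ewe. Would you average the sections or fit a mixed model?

Before choosing, ask what your predictor measures when the marker is released far from the cells being counted. If a compound is steadily removed as it moves through tissue, little gets to the far end, and signal there reflects access as much as biology.

In rats, ventricular BrdU and AraC mostly affect progenitors bordering the ventricles and seem to miss the medial amygdala, probably through clearance. Sheep anatomy differs, so this is a suspicion, but a larger brain offers no reassurance. Your counts could sit near zero, giving an uninformative regression that you might read as no relationship. Neither analysis would rescue it.

Give BrdU systemically to both groups, using a dose and schedule established for sheep. Then verify the inhibitor separately in a few ewes, comparing AraC with vehicle in your amygdala subdivision and in a periventricular region. Working delivery should lower both counts. If it lowers neither, check pumps and dose; if only the periventricular count, consider local infusion and test again. Once amygdala labeling and knockdown are confirmed, average the sections and treat each ewe as one replicate.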